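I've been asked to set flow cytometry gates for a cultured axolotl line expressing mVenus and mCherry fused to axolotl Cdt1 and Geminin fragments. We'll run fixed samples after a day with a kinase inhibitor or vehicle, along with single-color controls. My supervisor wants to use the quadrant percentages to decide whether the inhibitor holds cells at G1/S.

Cells like these can occupy the double-positive quadrant twice, at G1/S and from G2/M through mitosis, so a late block could mimic an early one. Not every lab sees this, so I'll check mitotic colors and DAPI content in both conditions. If both windows appear, I'll add EdU for a period spanning G2 plus M. Unlabeled double-positives will count as G1/S and labeled ones as probable G2/M. Since arrested cells could have finished replicating before the pulse, I'll also require near-G1 DNA in the G1/S gate, then compare that gate between treatments.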